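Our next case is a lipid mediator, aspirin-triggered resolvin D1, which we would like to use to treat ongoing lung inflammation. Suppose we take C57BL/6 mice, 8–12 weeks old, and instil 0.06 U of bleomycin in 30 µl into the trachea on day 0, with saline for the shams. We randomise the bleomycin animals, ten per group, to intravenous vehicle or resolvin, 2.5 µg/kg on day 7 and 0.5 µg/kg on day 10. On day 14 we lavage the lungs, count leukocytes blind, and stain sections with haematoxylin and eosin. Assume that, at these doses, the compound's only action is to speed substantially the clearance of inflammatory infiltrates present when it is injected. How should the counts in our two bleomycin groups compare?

We would expect fewer leukocytes in the resolvin group, since we are giving a compound that clears infiltrates to lungs that are already inflamed. That expectation could fail if our timing were wrong. There might be little to clear when we inject, or the vehicle animals might recover so completely by day 14 that both groups end up at baseline.

Neither fits the course of bleomycin injury. Neutrophils arrive in the first few days, and by day 7 there is a substantial infiltrate that includes macrophages and lymphocytes. Although the neutrophils then wane and fibrosis develops, lavage counts normally remain well above sham values at day 14. Both injections therefore meet an established infiltrate, and we sample while the vehicle animals still have plenty of cells to lose.

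So we should find lower leukocyte counts with resolvin than with vehicle, with less cellular infiltration in the stained sections. The treated counts should move towards those of the shams, though they need not reach them.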